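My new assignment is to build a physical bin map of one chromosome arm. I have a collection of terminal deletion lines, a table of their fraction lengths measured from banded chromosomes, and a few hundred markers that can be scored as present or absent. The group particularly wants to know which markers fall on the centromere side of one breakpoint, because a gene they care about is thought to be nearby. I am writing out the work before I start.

I should call a marker proximal only when it is present both in the boundary line and in the lines broken farther out. A nominally terminal deletion can keep a reattached distal fragment too small for banding to reveal, as wheat 4AL-13 does. Read alone, such a line makes markers near the tip look proximal. Replicate extractions contain the same fragment, and a single distal control will usually lie outside it.

First, I will confirm each marker's arm with euploid, nullisomic and telosomic controls.

Next, I will score the boundary line beside independent, less deleted lines. Two extras are the minimum, with one broken just beyond the boundary. Since an important gene is involved, I will use the whole series.

Then I will check nesting, meaning that whatever survives a large deletion also survives every smaller one. Positives in the boundary line and all less deleted lines mean proximal. A negative in the boundary line, with the rest consistent, means distal.

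Where the boundary line has a marker that less deleted lines lack, I will suspect a fragment and take the position from the other lines. Isolated exceptions get retested. Many markers with the same exception indicate a rearrangement and get a separate bin. Adding only a larger deletion would not help, because absence there looks just like a location between the two breaks.

With the matrix complete, I will reorder the lines to give the fewest nesting violations. The table is only a starting guess. Close breakpoints may swap, lines with equal values may differ, and some bins may be nearly empty.

Before anyone picks flanking markers, I will compare the placements with an assembly, genetic map or radiation hybrid map, and look for conflicting homoeology.

Most lines will probably be straightforward, but there is no dependable general error rate, and a fragment containing none of my markers will remain invisible. Dense genotyping is how I would verify a line for use alone.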